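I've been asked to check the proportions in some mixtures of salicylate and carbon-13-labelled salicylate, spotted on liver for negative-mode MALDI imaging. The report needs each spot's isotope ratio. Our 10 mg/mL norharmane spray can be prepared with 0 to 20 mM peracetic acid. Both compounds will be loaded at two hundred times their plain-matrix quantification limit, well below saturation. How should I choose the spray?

I'm picking an additive level for a formation step, and overshooting in such steps can reduce useful output. Excess initiator powder, for instance, makes microgel droplets uneven, probably because it carries surfactant. Peracetic acid likewise helps salicylate near 5 mM, does little at 1 mM, and depresses it by 10 mM, probably partly through coarser crystals. If I needed sensitivity, I'd want close steps and microscopy.

But to alter my answer, that effect must favour one isotopic form or make a peak too faint. Both forms share the same crystals and chemistry, and even a tenfold loss leaves a twentyfold margin.

I'll use whichever preparation is already on the sprayer, without screening, and report the mean ratio from triplicate spots, corrected as usual for natural isotope abundance.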